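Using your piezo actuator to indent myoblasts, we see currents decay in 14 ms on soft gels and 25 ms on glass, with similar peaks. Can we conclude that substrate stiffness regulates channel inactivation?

Not yet. Decay during a poke probably mixes inactivation with deactivation, which is closure as force fades under the stationary probe. On a soft gel, the cell can sink or shift and its cytoskeleton differs, so tension may fall faster with inactivation unchanged. Similar peaks don't exclude that. How much relaxation contributes is uncertain and may vary between preparations, so test it in yours.

First match the coating, holding voltage, probe speed and depth beyond contact, and compare soft and stiff gels of the same chemistry, since glass differs in more than stiffness. Then record cell-attached pressure-clamp currents on both, which largely bypasses cell relaxation and substrate movement. Patches also adapt, so compare how much a conditioning step reduces the next test response, since inactivated channels resist reopening. If both measures differ, altered inactivation is much more convincing, especially if PIEZO1 knockdown confirms that the same channel carries poke and suction currents.

For now, you can say that indentation-evoked currents decay faster on soft gels than on glass.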